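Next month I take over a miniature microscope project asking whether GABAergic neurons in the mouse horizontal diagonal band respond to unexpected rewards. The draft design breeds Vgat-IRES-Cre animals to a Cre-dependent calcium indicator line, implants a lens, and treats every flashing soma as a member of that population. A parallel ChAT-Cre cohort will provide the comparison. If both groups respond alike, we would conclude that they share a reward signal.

The indicator is inherited, so Cre activity at any age will switch it on for good. That matters because a Vgat-IRES-Cre cross can label most cholinergic neurons in this region. Our two cohorts could look alike simply because both contain cholinergic cells.

The mismatch is documented only narrowly, with a ZsGreen reporter in parts of the basal forebrain, so I'll treat our indicator cross as unverified and assume it carries the same risk. Adult Cre-dependent virus largely avoids the cholinergic labeling, and these mice need surgery anyway.

I can keep breeding for the ChAT cohort, as such crosses generally come close to viral specificity. Since results aren't uniform across labs, I'll stain diagonal band sections from both cohorts for ChAT at imaging age. I expect hardly any overlap in injected Vgat mice and about 90% or better in ChAT mice. A ChAT cross below that gets replaced with virus and restained.

I'm rewriting the design so that adult Vgat mice receive the indicator by AAV before their lenses go in.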